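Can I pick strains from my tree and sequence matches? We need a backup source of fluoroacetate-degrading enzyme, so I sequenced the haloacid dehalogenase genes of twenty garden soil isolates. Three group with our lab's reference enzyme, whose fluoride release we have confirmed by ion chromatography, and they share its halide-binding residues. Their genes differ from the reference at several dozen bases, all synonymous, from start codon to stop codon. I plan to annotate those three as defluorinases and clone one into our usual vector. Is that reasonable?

In this family, the ability to remove fluorine depends partly on residues outside the active site, notably near the C-terminus. A neighbor on the tree with matching pocket residues can therefore turn out to remove only chlorine, and a tight pocket in simulation does not settle the matter. When candidates differ in protein sequence, a classifier trained on full-length sequences of assayed enzymes is a better-supported way to rank them, though it is only lightly validated.

Your differences, however, are all synonymous. These three genes encode the very protein you have already assayed, tail included. A classifier would receive the same input for each and could add nothing. Go ahead with your plan.

1. Check that the reads cover each gene cleanly, especially at both ends.
2. Transfer the annotation, recording complete amino acid identity to the assayed reference as your evidence. Do not extend it to the other seventeen isolates on the strength of their tree positions.
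3. Clone whichever gene is most convenient, using the same tag and host as for the reference. Check for soluble protein, since synonymous changes can affect expression.
4. Wash the expressing cells twice in HEPES and incubate them with 1 mM fluoroacetate for 24 hours at 37 °C. Run the reference clone and an empty vector alongside.
5. Measure fluoride in the supernatant by your established ion chromatography procedure. If the new clone gives little, test chloroacetate too. Failure on both substrates would point toward a shortage of functional protein, so inspect the construct and expression conditions.

The annotation describes what the encoded enzyme can do. If you later want to use the soil isolates themselves, assay them directly, because they may differ in substrate uptake or in how strongly they express the gene.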